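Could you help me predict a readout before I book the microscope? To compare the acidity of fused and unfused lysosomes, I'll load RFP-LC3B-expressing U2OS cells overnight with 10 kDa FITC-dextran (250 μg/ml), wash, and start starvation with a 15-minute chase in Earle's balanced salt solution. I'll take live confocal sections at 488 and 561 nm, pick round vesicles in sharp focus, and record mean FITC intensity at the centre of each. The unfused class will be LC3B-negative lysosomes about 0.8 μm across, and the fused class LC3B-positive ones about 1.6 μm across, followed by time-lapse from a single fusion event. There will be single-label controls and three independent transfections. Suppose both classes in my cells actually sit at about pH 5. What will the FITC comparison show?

FITC intensity at a single excitation wavelength depends on both pH and the amount of dye in the focal volume. A lysosome carries a fixed load of dextran, and an autophagosome adds volume with essentially no dye. Doubling the diameter from 0.8 to 1.6 μm increases the volume eightfold, so one fusion leaves about an eighth of the original concentration.

The fused vesicles will therefore look much dimmer, even though both classes are at pH 5. The measured gap will probably be less than eightfold, because a 0.8 μm lysosome does not quite fill the confocal volume along the optical axis. As a rough estimate, expect a four- to sevenfold drop in central intensity. Since acid quenches FITC, this would falsely suggest that fusion makes the compartment more acidic.

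Use a ratio that cancels concentration, such as FITC excited at 488 and about 440 nm, or dextran carrying both a pH sensor and a pH-insensitive far-red dye. Oregon Green is more responsive than FITC near pH 5. Calibrated in ionophore-clamped cells, both classes should then read alike.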